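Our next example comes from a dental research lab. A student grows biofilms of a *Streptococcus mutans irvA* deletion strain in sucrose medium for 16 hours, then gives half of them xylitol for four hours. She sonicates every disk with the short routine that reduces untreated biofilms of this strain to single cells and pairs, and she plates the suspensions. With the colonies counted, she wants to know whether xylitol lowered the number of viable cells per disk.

She should keep her routine and compare the counts in the usual way. For each disk, divide the colonies by the volume plated, then multiply by the dilution factor and the suspension volume. Take logarithms and report the difference between group means with a confidence interval, using independent biofilms as replicates.

When would I tell you otherwise? In wild-type biofilms, a few hours of xylitol or caffeine induces the surface lectin GbpC, which seems to tie cells to the glucan around them. Sonication that suits the controls then leaves treated cells in lumps, and a lump grows into just one colony. There you would find the duration that disperses the most stubborn group and use it throughout.

But look at her strain. It lacks *irvA*, and xylitol needs that gene to toughen the biofilm. Such mutants come apart normally after treatment, so she has no reason to recalibrate. If her xylitol counts are lower, she can read that as fewer viable cells on the disk.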